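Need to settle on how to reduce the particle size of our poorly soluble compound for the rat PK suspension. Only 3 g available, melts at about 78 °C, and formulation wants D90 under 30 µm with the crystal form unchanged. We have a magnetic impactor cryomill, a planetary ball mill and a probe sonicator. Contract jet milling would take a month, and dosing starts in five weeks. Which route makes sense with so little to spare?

I'd wet mill in the planetary mill, directly in the dosing vehicle. Water limits heating and helps preserve crystallinity, and you avoid recovering a static-prone powder. Dry milling, even cryogenically, is more likely to create amorphous material that could recrystallize in another form.

Trial 200 to 300 mg at 50 to 100 mg/mL in 0.5% HPMC with 0.1 to 0.2% Tween 80, if formulation agrees. Use your smallest zirconia jar, ideally 12 mL, about a third full of 1 mm zirconia beads. Start at 200 to 300 rpm in 2-minute bursts with 5-minute rests, staying below 35 °C. Size every few bursts in drug-saturated diluent and stop around a D90 of 20 µm, since overmilling can change exposure. Rinse the beads with vehicle and assay the suspension.

Compare XRPD and DSC of the recovered solid with the starting material, then recheck size and form after a week's storage before milling the rest.

If your jar is too large, stir the same slurry and beads in a glass vial for several hours. If the compound hydrolyzes or forms a hydrate, use the cryomill for two or three 1-minute cycles, warm the vial sealed, and run the same checks. Keep the sonicator for breaking up agglomerates on ice. Jet milling leaves you only a week's margin and could lose too much material.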